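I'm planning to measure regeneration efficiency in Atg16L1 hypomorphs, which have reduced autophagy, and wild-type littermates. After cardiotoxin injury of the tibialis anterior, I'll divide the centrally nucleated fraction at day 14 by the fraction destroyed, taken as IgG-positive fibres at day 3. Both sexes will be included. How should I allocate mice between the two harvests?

Before allocating anything, look at your denominator. It lets one marker decide membership of a class in a new background, and markers often extend to populations that nobody originally surveyed. For instance, a genetic scheme for deleting brain microglia also removes certain lung macrophages, because they express the same identifying genes.

Your unintended members would be fibres that admit IgG without dying. They need no replacement, so they enlarge the denominator while adding nothing to the numerator. The mutants could seem to regenerate badly even if they replaced every lost fibre, and extra mice would only make that error more precise.

In this line, IgG uptake and dystrophin internalisation can cover most of a section in fibres that apparently survive, though the evidence is modest. Score positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate as leaky, and exclude them from the denominator. Base your numbers on the variation in the corrected count, and reserve mice of both genotypes for day 6, when a surviving zone should contain full-sized, IgG-negative fibres without embryonic myosin.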